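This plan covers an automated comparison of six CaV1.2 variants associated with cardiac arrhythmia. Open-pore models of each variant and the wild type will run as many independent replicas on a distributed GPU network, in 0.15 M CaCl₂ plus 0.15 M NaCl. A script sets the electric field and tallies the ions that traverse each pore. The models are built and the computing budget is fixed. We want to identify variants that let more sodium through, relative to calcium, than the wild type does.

The natural first choice would be to raise the field until every replica yields plenty of crossings. However, a pore that prefers Ca²⁺ by tens to one near 100 mV can show almost no preference at 200 mV. The wild type would then look leaky too, concealing the defects we seek. We will proceed as follows.

1. We will scale the charges of ions and charged side chains, remove overlapping NBFIX corrections, and refit the calcium radius to a Ca–water oxygen distance of 0.242 nm. Starting from f = 0.87 with CHARMM36m, we will tune the scaling factor against experimental conductance near 100 mV, then validate it on cations and mutants excluded from fitting.

2. The script will assign each model its own field, E = V/(fLz), where Lz is the box height and V is 100 mV throughout. Ratios will be compared only at this matched effective voltage.

3. Events will come from additional sampling. At roughly four Ca²⁺ crossings per microsecond, each model needs tens of microseconds. If the budget falls short, we will study fewer variants. Any higher-voltage runs will be reported separately.

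4. Each model will also run without Ca²⁺, so that we can compare filter occupancy and Na⁺ conductance. Conductance is Nq/(tV) for N crossings in time t, with q the unscaled charge. Calcium should suppress wild-type sodium conductance by hundreds of times.

5. Every ratio will carry its raw counts and a 95% interval. Where no Na⁺ crosses, we will state a lower bound.

6. Free-energy profiles for leading candidates will include the incoming third ion, whose omission can roughly double the Ca²⁺ barrier. They will serve only as a cross-check, because exp(ΔΔG‡/RT) ignores the field and alternative routes.

The voltage limit rests on sparse evidence and may vary between models. A second, lower-voltage wild-type series will test our choice.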